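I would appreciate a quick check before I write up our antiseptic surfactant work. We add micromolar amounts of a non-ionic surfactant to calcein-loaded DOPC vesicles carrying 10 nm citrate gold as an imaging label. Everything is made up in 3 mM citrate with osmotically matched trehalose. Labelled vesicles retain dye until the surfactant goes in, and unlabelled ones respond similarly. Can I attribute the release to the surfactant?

Yes, proceed with the ordinary analysis. Citrate gold would deserve suspicion if you had balanced the calcein with NaCl, because together they can open phosphocholine membranes while a salt-only control stays quiet. You would then repeat in a sugar medium. Your trehalose already provides those low-salt conditions, and your labelled vesicles hold their dye.

Use labelled vesicles without surfactant as the blank, obtain complete lysis with Triton, and compute 100 × (F − Fblank)/(FTriton − Fblank). Report this as surfactant-induced release, naming the medium. No extra osmolyte comparison is needed.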